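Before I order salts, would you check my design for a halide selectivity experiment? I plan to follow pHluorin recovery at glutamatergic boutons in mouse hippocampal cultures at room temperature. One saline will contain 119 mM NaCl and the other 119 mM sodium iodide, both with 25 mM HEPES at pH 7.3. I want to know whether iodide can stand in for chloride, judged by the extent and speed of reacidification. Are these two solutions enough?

Those two are enough. Buffer concentration becomes a concern when gluconate is the replacement, since in 20–25 mM HEPES it leaves these vesicles partly acidified and mimics a need for normal chloride. Your replacement is iodide, in which vesicles reacidify normally, so your usual buffer is suitable.

Bring in each saline shortly before you record and use the same stimulus for both. For the extent of recovery, scale the glutamatergic traces to the last point of stimulation and fit where they level out.

For speed, puff on pH 5.25 saline immediately after the train, with 45 mM MES taking the place of HEPES. Fit the fading fluorescence of the vesicles shielded from the acid, and include a quench without stimulation as your control. You should see a time constant of around 5 seconds and a return to baseline with either halide.

That outcome would mean iodide can substitute for chloride, which is exactly what you are asking. Order the sodium iodide and run the comparison in 25 mM HEPES as designed.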